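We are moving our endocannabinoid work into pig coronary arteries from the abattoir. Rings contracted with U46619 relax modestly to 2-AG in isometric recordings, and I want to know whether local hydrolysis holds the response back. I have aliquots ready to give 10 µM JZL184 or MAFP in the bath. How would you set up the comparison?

First find out how much inhibitor your rings tolerate. In rat mesenteric arteries, these drugs can lower tone themselves at micromolar levels, mimicking an enhanced 2-AG response. That ceiling is loosely established, and yours may differ.

Begin with 300 nM JZL184 or 30 nM MAFP for 40 minutes, since covalent inhibition accumulates even at low concentrations. Compare each drug alone with vehicle in U46619-contracted rings over the whole recording period, and dilute further if it reduces tension. Only then run 2-AG curves. If enhancement is absent, extend the incubation before increasing the concentration.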